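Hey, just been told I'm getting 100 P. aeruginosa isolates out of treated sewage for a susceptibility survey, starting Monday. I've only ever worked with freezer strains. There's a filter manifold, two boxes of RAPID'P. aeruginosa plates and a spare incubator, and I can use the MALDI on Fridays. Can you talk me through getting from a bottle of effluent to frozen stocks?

Filter Monday, purify midweek, then identify and freeze Friday, all at containment level 2. Collect effluent in sterile bottles (with thiosulfate if chlorinated), chill and process that day.

Filter 0.1, 1, 10 and 100 mL through 0.45 µm membranes, adding small volumes to 20 mL sterile saline. Incubate grid up on your plates at 41.5 °C for 18 to 24 hours, with a freezer strain as a growth control.

Pick brownish colonies as well as blue and green, since effluent P. aeruginosa is usually tinged brown and purely blue or green colonies are often other species. Restreak directly onto the same agar, up to eight per plate, and incubate as before. Roughly a quarter may fail, mostly other species that only grow on the membrane.

Streak blue, green or brown survivors onto blood agar, restreaking Thursday for fresh MALDI growth. Freeze confirmed isolates at −80 °C in broth with 15 to 20% glycerol.

Aim for 150 picks over several weeks, about five per sample across dates and sites, to limit duplicate clones. Yields vary, so adjust after the first run, and save plates by filtering only the best two volumes.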